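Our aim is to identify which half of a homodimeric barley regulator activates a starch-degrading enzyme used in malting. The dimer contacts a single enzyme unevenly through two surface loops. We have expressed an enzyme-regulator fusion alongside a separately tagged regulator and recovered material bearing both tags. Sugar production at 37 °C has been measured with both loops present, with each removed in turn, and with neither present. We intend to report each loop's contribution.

Eligibility for analysis will depend on each variant remaining assembled during the reaction. Removing the fused subunit's loop may loosen the whole complex, because enzyme contacts can support dimer association from outside the dimer interface. Escaped subunits would form fully wild-type regulator, potentially making an essential loop seem unnecessary.

Fresh material will be taken from early, stoichiometric fractions of the second affinity step, gel-filtered cold and used promptly. Every variant will then be examined by size exclusion with multiangle light scattering in reaction buffer at 37 °C. Eligibility requires one species at its calculated mass, with no free regulator dimer or double-sized assembly.

For eligible variants, the loop-dependent activity retained will be (variant rate − loopless rate)/(wild-type rate − loopless rate). Only for these will a value near one be read as dispensability. Ineligible variants will be tabulated as mixtures, and neither high nor low rates will determine a role.

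How much escaped regulator could restore activity is untested. We will probe this by adding graded amounts of wild-type dimer to the loopless complex.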